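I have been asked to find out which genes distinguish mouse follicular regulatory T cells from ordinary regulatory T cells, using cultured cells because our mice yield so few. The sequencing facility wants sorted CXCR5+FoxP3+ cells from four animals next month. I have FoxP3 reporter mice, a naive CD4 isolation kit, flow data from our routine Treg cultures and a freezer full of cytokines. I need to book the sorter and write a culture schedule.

Most people would first induce Tregs with TGF-β and IL-2, then switch to IL-6, IL-21 and anti-IL-2 to raise CXCR5. That switch erodes culture-induced FoxP3, and because a reporter can outlast the protein, I could end up sequencing cells that have already lost it. Tregs taken from immunised mice tolerate IL-6 and IL-21, but mine will be made in a dish.

TGF-β induces both markers, so one culture will do. I will seed 4×10⁴ naive cells in 200 µL complete RPMI per flat-bottom well of a 96-well plate coated with anti-CD3 and anti-CD28, each at 2 µg/mL. TGF-β goes in immediately, with anti-IFN-γ and anti-IL-4, titrated from 5 ng/mL for the cytokine and 10 µg/mL per antibody. I will neither add nor block IL-2, since the cells' own supply sustains FoxP3 without shutting off CXCR5.

I will book the sorter for day 3.5, budget for about 40% double-positives, and verify FoxP3 intracellularly in an aliquot. The resemblance to natural cells covers markers and suppression, so any interesting genes will need checking in freshly isolated cells.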